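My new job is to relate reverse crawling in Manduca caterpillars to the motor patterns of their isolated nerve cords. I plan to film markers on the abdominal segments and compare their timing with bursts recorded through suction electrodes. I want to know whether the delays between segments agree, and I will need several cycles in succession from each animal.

Before booking days of filming, I should find out whether these caterpillars reverse often enough. Third instar Drosophila do not: they spend under 1% of their time going backward, mostly in one or two waves. Dental floss tied around the thorax makes those larvae produce backward runs, with abdominal phases not detectably different from the isolated nervous system's, though cycles are about three times faster.

A caterpillar has legs and prolegs and may respond quite differently, so this only gives me something to test. I will film about ten for 2 min each while free, while wearing a thoracic loop that indents without cutting, and after its removal. The first recording will show whether waiting is practical. The others must show three or more consecutive reverse waves and then normal crawling. If they don't, I will alter the loop on fresh animals, then try touching the head repeatedly.

Any provoked crawling will be labelled as induced, and I will divide delays by cycle period in both preparations. The behavioural pilot goes ahead of the dissections.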